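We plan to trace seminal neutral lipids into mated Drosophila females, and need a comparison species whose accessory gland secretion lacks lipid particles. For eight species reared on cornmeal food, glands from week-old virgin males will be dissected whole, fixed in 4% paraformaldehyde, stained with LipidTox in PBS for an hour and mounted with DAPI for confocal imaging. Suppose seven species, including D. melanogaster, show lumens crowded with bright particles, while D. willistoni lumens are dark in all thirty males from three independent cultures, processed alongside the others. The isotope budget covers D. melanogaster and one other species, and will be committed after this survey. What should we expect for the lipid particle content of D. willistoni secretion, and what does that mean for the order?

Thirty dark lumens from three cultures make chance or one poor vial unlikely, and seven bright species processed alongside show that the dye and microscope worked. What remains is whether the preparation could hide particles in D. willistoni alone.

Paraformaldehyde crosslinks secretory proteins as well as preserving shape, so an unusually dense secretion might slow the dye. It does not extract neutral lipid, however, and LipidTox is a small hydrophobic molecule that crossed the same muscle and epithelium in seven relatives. Yet similar anatomy does not guarantee equal permeability. How would the images look if this species alone kept the dye out? If dye stopped at the wall, the entire lumen would be dark however many particles it held, and the same would happen in each male and each culture. Even stained droplets in the epithelium would show only that dye had reached the cells.

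The observations therefore fit both a secretion without particles and a secretion full of inaccessible ones. Nothing given lets me put reliable odds on either. The distinction has to come from putting dye directly on the contents, and it decides whether the tracing experiment has a contrast at all.

My reading is that D. willistoni particle content is undetermined and may be substantial. I would leave the budget uncommitted while we tear fresh glands into LipidTox and image the released material. D. melanogaster should be treated identically, and bright-field images should confirm that secretion is actually in view. Only a negative under those conditions would make D. willistoni the comparator, and bright particles would send us looking for another species. I am sure the order should depend on that result.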